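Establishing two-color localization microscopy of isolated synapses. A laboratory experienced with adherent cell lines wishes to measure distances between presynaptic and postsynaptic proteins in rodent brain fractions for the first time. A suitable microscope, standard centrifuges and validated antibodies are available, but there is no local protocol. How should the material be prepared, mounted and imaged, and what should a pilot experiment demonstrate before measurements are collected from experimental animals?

Use two-color dSTORM on synaptosomes. Homogenize fresh cortex in cold 0.32 M sucrose, clear at 1,000 g for 10 minutes, and pellet at 12,000 g for 20 minutes. Add a Percoll gradient if debris interferes. Repeated pelleting, delays and formaldehyde fixation in suspension cause clumping that can mimic synapses. Fix promptly in PBS with the crosslinker EGS (2.5 mM, 10 minutes) and quench with 50 mM glycine for 30 minutes cold. Let dilute material attach to polylysine coated #1.5H coverslips for an hour, permeabilize and stain.

Image Alexa Fluor 647, then CF568, in thiol and oxygen scavenging buffer, with multicolor beads for registration and drift correction. Measure isolated synapses viewed side on, since tilt distorts separation.

The pilot should show good staining after EGS, few mixed pairs when separately dyed aliquots are processed together, low background without primaries, registration error below about 15 nm, near zero offset for one target labeled in both colors, and Bassoon to Homer1 separation near 150 nm across three preparations. Then lock the selection criteria and treat animals as replicates.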